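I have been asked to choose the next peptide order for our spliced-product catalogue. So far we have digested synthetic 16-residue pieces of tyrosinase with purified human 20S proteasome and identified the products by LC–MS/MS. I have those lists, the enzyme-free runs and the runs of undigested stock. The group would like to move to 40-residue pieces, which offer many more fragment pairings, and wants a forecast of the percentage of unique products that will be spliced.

I should forecast a lower share, roughly a fifth, and request a pilot digest. Counting pairings treats all fragments as equally available. A fragment keeping an original end needs only one cut, so it is more plentiful and probably feeds splicing preferentially. Going to 40 residues adds interior but no ends, and therefore mostly adds ordinary cleavage products.

First I need clean lists from an early time point, around two hours. Subtracting enzyme-free hits will miss synthesis impurities that the proteasome cuts into apparent splices. I will search the undigested stock for faulty precursors, especially deletions, drop products sharing their junctions, and confirm key products with independently synthesized substrate.

Then I will call a product terminal if it contains the substrate's first or last residue in either partner, and flag ambiguous mappings. The share is wT + (1 − w)I, where T and I are the spliced fractions of terminal and internal products and w is the terminal fraction of all products. Starting with T = 0.5, I = 0.13 and w = 0.1–0.3 gives 17–24%. Evidence at this length is thin, so pilot values should replace mine.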